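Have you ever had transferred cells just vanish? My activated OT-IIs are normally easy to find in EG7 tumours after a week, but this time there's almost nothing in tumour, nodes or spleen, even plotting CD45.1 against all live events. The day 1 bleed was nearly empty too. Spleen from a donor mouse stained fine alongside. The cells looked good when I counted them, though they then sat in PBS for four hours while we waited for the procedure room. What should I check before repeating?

The four hours in PBS is my strongest suspect. Activated T cells cope badly without glucose, protein or IL-2, and dying cells are cleared quickly after injection. An almost empty day 1 bleed points to an early loss, and your donor spleen shows that the stain works.

You can test this without recipients. Split your next culture, hold half in PBS exactly as before and half in complete medium, then measure absolute live counts and annexin V at zero and four hours. Counts matter because clumping and sticking to plastic can lose cells while percentage viability looks fine. Replate both overnight with IL-2 to reveal delayed death.

For the repeat, leave the cells in culture until the room is actually free, then wash into cold PBS or HBSS and inject within about 30 to 60 minutes. If you're delayed after harvesting, hold them in complete medium on ice and wash at the last moment. Filter, recount and mix before loading each syringe, then count the leftovers after the last mouse so you know what went in.

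Missed injections come next, particularly if the operator changed, though they rarely explain a whole cohort. Warm the tails and record any resistance or blebs. Retro-orbital injection is a good fallback if your protocol allows it.

Rejection is less likely, since it usually takes a week or more in unprimed hosts, but check for male cells going into females or a change of strain or supplier. Sex deserves a particular look because the commonly used OT-II line is often reported as carrying its transgene on the Y chromosome, so colonies may favour male donors.

Next time, include two spare recipients and examine spleen and lungs on day 1, as activated cells lodge in the lungs early and blood can underestimate them. If fresh cells arrive and then disappear, pursue rejection. If they never arrive, revisit the injections and whether the culture was overgrown or overstimulated.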